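A glance at a slow gel band can suggest that yeast has secreted a full-length protein when it has delivered only a fragment. Proteases shorten the chain, while attached sugars hold it back in the gel and conceal the loss.

An unmoved anion-exchange peak can equally suggest that an enzyme has added nothing to a short chain, when neutral and charged additions have cancelled each other's effects. Both readings assume that only one thing can occupy a position.

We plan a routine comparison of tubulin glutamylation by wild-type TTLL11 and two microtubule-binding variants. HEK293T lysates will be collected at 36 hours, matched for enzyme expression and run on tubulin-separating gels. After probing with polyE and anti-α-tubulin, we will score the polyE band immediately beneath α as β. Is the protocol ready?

This protocol also assigns identity by position, which lets an unexpected species pass as the familiar one. Here the fragment and the hidden chain have their analogue in a separate, unidentified TTLL11 substrate lying between α and β. It remains glutamylated when microtubule binding is impaired, so both variants could wrongly appear normal. Amend the protocol as follows.

1. Add empty-vector, inactive E441G and binding-defective I594W controls.
2. Locate β as well as α with its own antibody on the same membrane.
3. Box α, the middle band and β separately. Reduce the load if they overlap.
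4. Confirm that I594W loses tubulin signal but retains the middle band.
5. Score β polyE over total tubulin, subtract the empty-vector value, and record the middle band separately.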